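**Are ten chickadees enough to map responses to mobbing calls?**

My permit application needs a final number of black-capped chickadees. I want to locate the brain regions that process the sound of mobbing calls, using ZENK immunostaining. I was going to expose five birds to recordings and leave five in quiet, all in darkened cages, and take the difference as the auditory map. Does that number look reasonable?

**Accepted answer**

It is probably too low, because you need five *still* birds per group. Calls may provoke hopping even in darkness, and movement induces ZENK that your subtraction would credit to hearing.

Use an infrared pilot to measure the share p staying awake, silent and nearly motionless, then request 5/p for each group. Doubling the playback group is only a guess from sparse finch evidence.

Score movement blind, including the preceding hour. Before examining tissue, set one limit from resting controls for both groups. Build the map from birds under it, and report movers separately.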